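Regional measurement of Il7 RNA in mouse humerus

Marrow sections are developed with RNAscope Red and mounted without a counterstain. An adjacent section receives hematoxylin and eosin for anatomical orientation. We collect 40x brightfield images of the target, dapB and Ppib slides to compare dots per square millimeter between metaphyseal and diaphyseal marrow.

1. Use the brightfield images as collected. TRITC/Cy3 imaging is needed when crowded, hematoxylin-dark nuclei conceal red dots, but these hybridized sections contain no hematoxylin to conceal them.
2. Check that Ppib stains well and dapB is nearly blank, to confirm preserved RNA and low background.
3. Draw regions using the adjacent section as a guide, so that the signal does not influence your boundaries.
4. Count dots with fixed color and size thresholds set from dapB, then divide by marrow area, so that regions of different sizes are comparable.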